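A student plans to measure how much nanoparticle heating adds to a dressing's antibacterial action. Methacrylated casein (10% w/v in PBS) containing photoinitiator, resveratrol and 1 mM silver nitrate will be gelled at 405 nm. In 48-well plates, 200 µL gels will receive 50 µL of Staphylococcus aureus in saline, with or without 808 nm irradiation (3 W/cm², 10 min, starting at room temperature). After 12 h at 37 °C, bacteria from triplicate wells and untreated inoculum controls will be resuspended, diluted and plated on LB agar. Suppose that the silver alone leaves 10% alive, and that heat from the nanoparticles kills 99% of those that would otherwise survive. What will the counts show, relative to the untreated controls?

Silver nanoparticles formed in the gel absorb light and release it as heat. Could the laser also kill bacteria without them? Bacteria absorb very little at 808 nm, and these photons are too low in energy to damage DNA directly. Water absorbs only about 2% per centimetre, so a layer roughly 3 mm deep takes up around 0.6% of the beam. With about 3 W entering the well for 600 s, that is roughly 10 J, enough to warm 250 µL by about 10 °C even with no heat loss. Starting from room temperature, the well would stay below the 37 °C incubation temperature, far short of the roughly 50 °C needed for killing. The laser alone therefore contributes negligibly.

Silver leaves a surviving fraction of 0.10, and nanoparticle heating leaves 0.01 of those, giving 0.001.

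Relative to untreated controls, unirradiated gels will give about 10% of the colony count (a 1-log reduction) and irradiated gels about 0.1% (a 3-log reduction). Nanoparticle heating adds a 100-fold, or 2-log, reduction.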